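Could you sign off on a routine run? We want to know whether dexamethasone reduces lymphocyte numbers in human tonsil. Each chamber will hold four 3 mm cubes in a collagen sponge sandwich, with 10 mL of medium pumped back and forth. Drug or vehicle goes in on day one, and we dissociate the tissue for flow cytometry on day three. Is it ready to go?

Your measurement assumes that cells stay where you put them, although they sit in an open structure under moving fluid. Wherever the contents of a sample are only lightly held, a falling count can mean departure as easily as destruction.

Tonsil lymphocytes escape from sponge-mounted pieces, probably because so little tethers them, and viability drops as well. Your vehicle control would therefore be depleted and ailing too. That could conceal a steroid effect, and any drug-induced change in escape could pass for a change in survival.

Replace the sponges with 0.5% agarose, which keeps more cells in the tissue and more of them alive. Embed each set of four cubes in 300 µL at 40 °C, let it set, and seat the gel between the adaptors. Add your 10 mL of medium, then alternately infuse and withdraw 3 mL at 1 mL/min, with five-second pauses. Tonsil still declines somewhat, so normalize Annexin V/DAPI viability to fresh pieces from the same donor. At harvest, count the cells in the medium as well as the tissue, so that you can compare retention between drug and vehicle.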